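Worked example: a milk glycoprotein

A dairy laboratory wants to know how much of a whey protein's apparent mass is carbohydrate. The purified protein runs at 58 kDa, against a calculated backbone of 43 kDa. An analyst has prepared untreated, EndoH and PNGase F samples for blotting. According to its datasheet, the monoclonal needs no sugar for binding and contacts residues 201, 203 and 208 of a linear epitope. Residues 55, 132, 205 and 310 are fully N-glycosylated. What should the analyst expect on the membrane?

A quick answer puts an intense 43 kDa band in the PNGase F lane, where there may be no signal at all. Residue 205 lies between the antibody's contacts, and PNGase F changes it from asparagine to aspartate while releasing the glycan. An antibody indifferent to sugar may still reject the added negative charge, even at a position absent from its contact list.

The prediction should show a dashed box at 43 kDa, marked as present but possibly invisible. EndoH spares the asparagine, so its product may remain detectable, shifting only as far as its sensitive glycans allow.

To obtain the mass difference, run the digests on a Coomassie gel beside PNGase F alone, which appears near 35 kDa. Probe a second blot with an antibody that binds far from all four sites. A product seen by both methods establishes that an empty lane reflects failed recognition. Subtract its apparent mass from 58 kDa.

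Such failure is thinly documented and its mechanism is unconfirmed, so let these controls decide whether this antibody is affected.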